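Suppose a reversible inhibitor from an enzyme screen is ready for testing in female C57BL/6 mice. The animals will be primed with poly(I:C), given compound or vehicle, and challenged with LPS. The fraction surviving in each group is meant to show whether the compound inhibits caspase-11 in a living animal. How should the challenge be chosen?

Start from what produces a survivor. A compound can rescue a mouse by blocking any step that death requires.

Below about 25 mg/kg LPS in PBS, those steps include TLR4, despite priming. A mild challenge that spares most *Casp11*−/− mice therefore offers two routes to rescue, and a TLR4 blocker can score just like a caspase-11 inhibitor.

To close the unwanted route, the challenge must be lethal when TLR4 is entirely absent. It follows that primed *Tlr4*−/− mice set the dose. Give 10 mg/kg low-molecular-weight poly(I:C) intraperitoneally, wait seven hours, and give 25 mg/kg LPS in PBS by the same route. That threshold comes from one colony, so verify that your wild-type and *Tlr4*−/− mice both succumb and that *Casp11*−/− mice outdo wild type.

TLR4 still speeds death, so observation must run past 48 hours, with humane endpoints. Complete loss of caspase-11 rescues only about a quarter of animals, so power the experiment for partial rescue. Then compare compound, vehicle and an inactive analog in both wild-type and *Tlr4*−/− mice.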